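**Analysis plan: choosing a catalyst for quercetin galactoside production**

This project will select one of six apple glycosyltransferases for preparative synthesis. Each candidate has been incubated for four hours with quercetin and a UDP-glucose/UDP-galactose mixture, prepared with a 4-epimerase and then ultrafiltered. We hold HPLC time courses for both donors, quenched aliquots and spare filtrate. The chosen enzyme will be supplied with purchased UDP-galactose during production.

The usual analysis would rank candidates by UDP-galactose depletion, but that could select an enzyme that transfers only glucose. Epimerase surviving filtration would replace consumed UDP-glucose at the expense of UDP-galactose. Below saturation, the half-life of this drain can be as short as 0.69/((kcat/Km) × [epimerase]). An illustrative 10 nM residue with a kcat/Km of 100,000 per molar per second gives about 12 minutes.

1. We will first challenge the filtrate with fresh UDP-glucose, without transferase, and follow the donor ratio for four hours. This check decides whether the existing curves are usable. Filtrate incubated alone would be uninformative because it is already equilibrated. Evidence for carryover is indirect and limited to one system, so we will assume neither outcome, whatever the membrane rating.

2. If epimerisation occurs, we will remove the activity by another route, such as chromatography, verify donor recovery, retest and repeat the screen. We will also add epimerase back to parallel reactions. Faster UDP-galactose loss would point to indirect consumption.

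3. We will quantify quercetin glucoside and galactoside from the earliest samples onwards, using standards to rule out comigration. Glucoside alone with two falling donors, or more glucoside than the initial UDP-glucose could supply, will indicate replenishment.

4. Each candidate will receive each pure donor separately, with no epimerase ever added. We will watch for the other donor appearing, in case interconversion occurs spontaneously or through the transferase preparation.

5. We will reconcile donor loss with glycoside formation and UDP release. Controls lacking transferase will measure background breakdown.

Candidates will be ranked by galactoside formation in reactions demonstrated to be free of interconversion. Where that condition holds, depletion with matching product will count as acceptance. Elsewhere, we will record only that at least one donor is used and will calculate no specificity ratios.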